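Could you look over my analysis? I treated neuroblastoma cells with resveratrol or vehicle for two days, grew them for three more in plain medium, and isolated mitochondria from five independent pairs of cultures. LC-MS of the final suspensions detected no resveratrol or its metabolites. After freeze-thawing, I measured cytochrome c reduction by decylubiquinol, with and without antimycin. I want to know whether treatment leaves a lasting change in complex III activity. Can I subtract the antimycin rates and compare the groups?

Yes, go ahead with the ordinary subtraction. Resveratrol can cause trouble when it is present in the reaction mixture, where a redox-active compound can compete for the substrates and raise the antimycin-insensitive rate. Calculated activity can then fall while the total holds steady. Your treatment ended days before isolation, and your suspensions contain no detectable compound, so that cause is absent from your cuvettes.

For each sample, take the initial linear slope without antimycin and subtract the slope with it. Convert the difference to nmol of cytochrome c reduced per minute per milligram of protein, and average any technical replicates.

Next, calculate treated minus vehicle within each pair of cultures. Report the mean of those five differences with its confidence interval, and show the paired points in your figure.

You can read a clear difference as a lasting change in complex III activity per milligram of mitochondrial protein. Describe it as a consequence of treating the cells, since this design does not test direct action on the enzyme.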